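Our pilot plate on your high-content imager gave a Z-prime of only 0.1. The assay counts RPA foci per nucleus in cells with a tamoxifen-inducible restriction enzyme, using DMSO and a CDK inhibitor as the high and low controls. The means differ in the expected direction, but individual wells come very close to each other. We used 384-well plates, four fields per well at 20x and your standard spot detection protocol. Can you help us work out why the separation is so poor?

Most likely, too few responding cells are being sampled. RPA foci form mainly in S/G2, so averaging all nuclei in four fields gives a small, noisy signal. I'd check these in order, starting with your existing images.

1. Check cell counts and gate on S/G2 using integrated DAPI. Aim for at least 500 gated cells per well, reimaging nine or more fields if needed. Try scoring the percentage above a foci threshold set from uninduced cells.

2. Inspect the spot overlays. The standard protocol may count diffuse RPA as foci, so retune spot size and local contrast. If foci merge, try 40x. If haze dominates, pre-extract the next plate in ice-cold 0.2% Triton for two minutes before fixing, watching for cell loss.

3. View a plate heat map. Stripes suggest dispensing or washing errors, while edge effects call for filling the outer wells with buffer.

4. Test the biological window against uninduced wells. Start with 300 nM 4-hydroxytamoxifen for four hours, adding the inhibitor an hour earlier. Weak DMSO wells indicate poor induction, while high inhibitor wells call for a dose titration or CtIP siRNA instead.

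If reanalysis or reimaging lifts Z-prime towards 0.5, the biology is fine. Otherwise, run a plate crossing pre-extraction with induction time, using at least 16 wells per control.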